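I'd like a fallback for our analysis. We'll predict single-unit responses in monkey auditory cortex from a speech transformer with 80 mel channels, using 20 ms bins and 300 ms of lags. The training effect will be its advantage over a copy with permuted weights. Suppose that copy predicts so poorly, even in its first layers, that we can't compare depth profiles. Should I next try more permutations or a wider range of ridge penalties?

Both options assume that jumbling a trained system removes only what it learned. An intervention like that can also remove the basic ability to carry a signal, and neither averaging nor refitting recovers information that never reaches the readout.

Poor first layers would point that way. Default weight matrices are usually small and full rank, so even an untrained layer passes on most of the spectrogram. Permuting the typically larger trained weights can destroy that information, probably by driving units into saturation. Besides losing your depth profile, you would overestimate the training effect.

I'd change the control first. Create the transformer with its default initialization, using several seeds and the same mel preprocessing, and load no trained weights or normalization statistics. Next, fit your regression directly to the 80 input channels with the same bins and 300 ms of lags. Early re-initialized layers should land near that score. If they are far beneath it, inspect them for units that are silent or stuck at their limits.

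Once that check passes, divide the original gap in two. Re-initialized minus permuted shows the effect of your choice of control. Trained minus re-initialized is the training effect to plot against depth.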